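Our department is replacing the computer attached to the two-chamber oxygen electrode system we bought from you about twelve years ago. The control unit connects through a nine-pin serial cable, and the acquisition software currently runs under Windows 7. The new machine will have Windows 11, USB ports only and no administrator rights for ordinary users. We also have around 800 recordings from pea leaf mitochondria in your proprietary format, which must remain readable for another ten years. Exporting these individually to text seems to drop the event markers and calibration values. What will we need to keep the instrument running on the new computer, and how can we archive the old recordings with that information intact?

You will most likely need a USB to RS-232 adapter (FTDI-based models are dependable) and a Windows 11 version of the software. Compatibility needs confirming against your control unit's model and serial number.

1. Have IT install the driver and software, and grant users write access to the data and settings folders.
2. Select the adapter's COM port, disable sleep and USB power saving, and test both chambers from an ordinary account.
3. Keep two separate, read-only copies of the recordings, calibration files and installer.
4. Check whether the newer software exports markers and calibration. Otherwise, request batch conversion or have IT script their capture into companion CSV files. Compare several with the originals.
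5. Preserve Windows 7 as an offline virtual machine, your fallback for reading and recording, and test it before retiring the computer.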